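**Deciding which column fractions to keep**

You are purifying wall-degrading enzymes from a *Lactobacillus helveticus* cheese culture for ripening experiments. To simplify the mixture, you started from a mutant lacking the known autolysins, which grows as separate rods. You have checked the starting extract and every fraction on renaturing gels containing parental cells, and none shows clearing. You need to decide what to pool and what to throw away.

The rods still separate, which suggests that a hydrolase remains.

**Likely cause:** Highly cross-linked parental walls can stay in place despite being cut.

**Remedy:** Keep everything. Retest on autoclaved cells of a derivative with reduced cross-linking, staying within your strain because foreign walls may digest poorly. Prepare gels both with and without wall polymers, as stripping can destroy or enhance the signal. Pool fractions sharing a band.

**Check:** This remedy is little tested, so include parental cells processed the same way. Enzymes that refold poorly can still escape detection.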